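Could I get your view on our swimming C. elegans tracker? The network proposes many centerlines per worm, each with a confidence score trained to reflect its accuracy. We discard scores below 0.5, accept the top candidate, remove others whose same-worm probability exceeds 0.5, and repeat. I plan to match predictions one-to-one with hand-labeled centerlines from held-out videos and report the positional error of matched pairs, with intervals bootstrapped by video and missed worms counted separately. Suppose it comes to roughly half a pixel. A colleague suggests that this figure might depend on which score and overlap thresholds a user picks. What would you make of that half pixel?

Your selection procedure is non-maximum suppression, which was developed for fairly compact objects described by bounding boxes. It relies on strong overlap meaning a duplicate, and on the highest-scoring candidate being well positioned. Thin, crossing worms would break the first assumption if you used box overlap, and an ordinary classification score would not guarantee the second. Your design supplies both properties, because suppression uses a same-worm probability and the score is trained to reflect accuracy.

With that in mind, consider what moving the thresholds would do. Candidates are accepted in score order, and their coordinates are never averaged or adjusted. A worm whose best candidate scores 0.9 therefore gets exactly the same centerline at a cutoff of 0.3, 0.5 or 0.7. The overlap threshold mostly determines whether a duplicate survives or a close neighbor is lost. Both settings chiefly change the numbers of missed and spurious worms.

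Your colleague's best argument is that the matched population can change. A stricter score cutoff drops difficult worms and flatters the mean, while loose suppression gives the matcher extra candidates to choose from. For that to matter, though, many pairs would have to change, or their errors would have to be very large. As a rough illustration, removing a tenth of the matches, each with twice the average error, would only move 0.50 pixels to 0.44. An extreme cutoff could do more, but it would be obvious in your separate count of misses.

I would take the half pixel as a sound measure of how closely detected worms agree with hand labels, probably approaching the precision of the labeling itself. I would expect it to change little across sensible thresholds. Report it as planned, with the two settings and the missed-worm count alongside.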